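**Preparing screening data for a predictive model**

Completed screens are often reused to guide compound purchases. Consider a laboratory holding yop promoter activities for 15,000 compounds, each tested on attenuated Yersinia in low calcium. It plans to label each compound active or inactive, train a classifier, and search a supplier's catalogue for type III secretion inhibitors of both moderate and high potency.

The labels should come from secretion measurements on the whole training library. Promoter feedback apparently requires about 70% inhibition, so compounds achieving 30–50% may be labelled inactive, teaching the model to reject them. Moving the label boundary is unlikely to repair this.

Assay exported YopM–β-lactamase in each supernatant with nitrocefin. Scale density-adjusted readings from vehicle (0% inhibition) to a secretion-null mutant (100%), remove toxic compounds and enzyme inhibitors, and train on those values. Because the threshold is tentative, compare reporter output with gels across partial inhibition before reusing any old labels.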